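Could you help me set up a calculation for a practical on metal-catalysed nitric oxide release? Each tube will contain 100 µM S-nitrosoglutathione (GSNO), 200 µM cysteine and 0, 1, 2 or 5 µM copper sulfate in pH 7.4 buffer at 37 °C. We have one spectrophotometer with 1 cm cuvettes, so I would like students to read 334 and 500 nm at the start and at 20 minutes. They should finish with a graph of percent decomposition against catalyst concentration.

The standard approach is to divide the drop in absorbance by the starting value, and its weakness is that any absorbing product gets counted as leftover GSNO. This matters in mixtures of thiol with about 10 µM or more selenite, where the signal can bottom out and climb again despite correction at 500 nm. Your catalyst is a few micromolar copper, and your tubes contain no selenite, so that source of interference is absent. Your two readings will do.

1. Prepare fresh GSNO and cysteine, and shield the GSNO from light. Use one batch of buffer throughout. Leave out chelators, which would bind your catalyst.
2. Zero the instrument on buffer at both wavelengths.
3. Read each GSNO solution before the other additions, and calculate A_start = A334 − A500. Expect about 0.09.
4. Add copper and then cysteine from concentrated stocks, mix, and start the clock. Keep the added volume near 1% or correct for dilution.
5. Prepare each dose in triplicate, staggering the starts so that every tube gets the same time at 37 °C.
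6. At 20 minutes, read both wavelengths and calculate A_end in the same way.
7. Calculate percent decomposition as 100 × (A_start − A_end)/A_start, and plot the mean and spread against added copper.

Keep the tubes without added copper on the graph, because trace metals in buffer can cause appreciable loss. An extra tube with 100 µM DTPA and no added copper will show how much that contributes.

Cysteine can accept the nitroso group from GSNO, and the resulting compound absorbs in the same region, so label the axis as total S-nitrosothiol lost by 20 minutes. Try the series once before class. If every dose reaches nearly 100%, shorten the incubation so that students can see the differences.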